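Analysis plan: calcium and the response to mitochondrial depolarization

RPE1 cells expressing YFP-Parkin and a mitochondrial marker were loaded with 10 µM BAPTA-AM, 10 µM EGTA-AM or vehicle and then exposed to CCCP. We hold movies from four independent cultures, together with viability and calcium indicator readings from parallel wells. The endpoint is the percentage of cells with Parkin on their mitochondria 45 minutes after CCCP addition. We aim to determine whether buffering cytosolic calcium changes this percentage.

A mitophagy readout reflects every step that must occur before it can be seen. Mitochondrial disappearance requires the general autophagy pathway, which 10 µM BAPTA-AM can suppress. A clearance endpoint would therefore require a dose that preserves flux, measured as normalized LC3-II with bafilomycin A1 minus that without it.

Our endpoint is Parkin recruitment at 45 minutes. Parkin arrives before engulfment and needs neither autophagosomes nor lysosomal digestion to do so. Stalled degradation would not explain a failure to recruit it, so we will analyze the existing 10 µM data without a flux titration.

1. We will confirm from the parallel wells that the cells remained viable and that each chelator buffered calcium.
2. We will mask treatment labels and select cells from the frame before CCCP addition, applying one range of YFP brightness to all groups.
3. We will call a cell positive when Parkin puncta overlap the mitochondrial marker at 45 minutes, using a threshold fixed before unmasking.
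4. We will calculate recruitment as 100 × positive cells ÷ scored cells for each treatment in each culture.
5. We will subtract each culture's vehicle value from its BAPTA-AM value and report the mean paired difference with a 95% confidence interval. The culture is the unit of replication.
6. We will repeat that calculation for EGTA-AM as a secondary comparison. Because EGTA binds calcium much more slowly, an effect confined to BAPTA would suggest a fast, local signal, although an off-target action would remain possible.

A decrease will be reported as reduced Parkin recruitment under chelation. A narrow interval around zero will indicate little effect at this time, whereas a wide one will be treated as inconclusive. Our conclusions will concern recruitment and will not extend to eventual mitochondrial removal.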